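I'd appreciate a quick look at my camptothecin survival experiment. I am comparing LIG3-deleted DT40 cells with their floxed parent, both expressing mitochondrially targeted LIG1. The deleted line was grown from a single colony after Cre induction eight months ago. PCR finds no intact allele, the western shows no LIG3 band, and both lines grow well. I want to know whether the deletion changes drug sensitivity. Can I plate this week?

Yes, go ahead. Timing matters just after induced deletion, when activity can collapse by days 2 to 3 while the band lingers. Then you would follow whole-cell extract plasmid joining, which mostly reflects LIG3 although LIG1 and LIG4 support cellular repair. Labs disagree on that lag, so check it if you induce afresh.

Your clone has had eight months to dilute out the original protein, so PCR and blotting suffice. Plate both lines in methylcellulose across a dose series, divide each plating efficiency by that line's untreated value, and compare curves from independent repeats.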